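With no activating domain attached, the DNA-binding protein TetR can still light up a reporter gene in rodent malaria parasites. The reason is unknown. Anyone testing a domain fused to TetR must therefore measure against TetR alone, or risk reporting activity that the domain doesn't have.

Similarly, calcium can revive a transporter in negatively charged vesicles at low salt without regulating it. Magnesium does the same, probably by steadying the membrane. In each assay, a plain substitute exposes an effect that simple omission would make look specific.

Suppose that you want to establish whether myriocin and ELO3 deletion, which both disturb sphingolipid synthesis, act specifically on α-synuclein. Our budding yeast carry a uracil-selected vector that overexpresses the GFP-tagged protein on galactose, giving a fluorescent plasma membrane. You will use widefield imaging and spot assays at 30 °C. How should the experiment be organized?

Expressing this protein also crowds a destination, and crowding can matter whichever protein causes it. Membrane cargo is the generic ingredient here, as DNA-bound TetR and divalent charge were above. Controls without it will exaggerate specificity. Unlike TetR, the targeting part can't be kept as a neutral carrier, since α-synuclein's binding helix is itself under test, so borrow an unrelated anchor.

Disrupting sphingolipid synthesis drives even harmless anchored GFP into puncta and can make it toxic, whereas soluble GFP shows neither effect. Every specificity claim needs this control.

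1. Add the last nine residues of Ras2 or Ste18 to GFP's extreme C terminus. Build both if possible.
2. Run these beside α-synuclein, A30P and soluble GFP, matching vector and promoter.
3. Confirm plasma membrane localization, harmlessness and comparable abundance in untreated wild type.
4. Apply both perturbations to every construct. Start myriocin low, since 1 µM can act strongly.
5. Score puncta at six hours and, separately, perturbed over unperturbed growth at three days.
6. Report responses shared with anchored GFP as general, and only the excess as possibly specific.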